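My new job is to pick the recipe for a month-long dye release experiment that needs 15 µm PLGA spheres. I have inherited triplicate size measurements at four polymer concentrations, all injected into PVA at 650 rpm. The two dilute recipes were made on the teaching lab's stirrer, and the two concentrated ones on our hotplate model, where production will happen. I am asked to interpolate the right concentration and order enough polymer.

My interpolation would join results from two stirrers, so part of its slope could be hardware. Models at equal rpm can differ by something like a third in particle diameter, however tight the triplicates, and that would alter release. The figure is too weakly established to use as a correction.

I will remake both dilute recipes on our hotplate, three batches each, with the production vessel, bar and needle. Then I will interpolate using only hotplate batches and confirm the chosen recipe there. The polymer order can wait for that confirmation.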